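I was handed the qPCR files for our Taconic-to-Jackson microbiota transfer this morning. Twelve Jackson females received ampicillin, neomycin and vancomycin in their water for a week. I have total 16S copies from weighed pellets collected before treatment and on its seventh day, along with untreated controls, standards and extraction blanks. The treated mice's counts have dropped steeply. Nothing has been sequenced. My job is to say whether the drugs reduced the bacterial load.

Do I need more than total copies for this? They mislead when someone takes a rebound after transfer as proof that donor bacteria have established. Native survivors can restore the total within several days of stopping antibiotics, and universal primers cannot tell whose bacteria came back.

My second set of pellets, however, was collected while the mice were still on the drugs, before any donor material. There is no rebound to attribute to either colony. I am being asked about quantity, which this assay measures, so the ordinary analysis is right.

I will check the standard curve and blanks, and run a dilution of a few extracts to make sure inhibition is not producing low readings. Then I will correct for dilution and elution volume and divide by pellet mass. For each mouse, I will subtract baseline log10 copies per gram from the day-seven value and compare those changes with the untreated controls. Readings below the quantification limit will be reported as such.

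If the drop survives those checks, I will report that the antibiotics reduced faecal bacterial load. That conclusion needs no sequencing.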